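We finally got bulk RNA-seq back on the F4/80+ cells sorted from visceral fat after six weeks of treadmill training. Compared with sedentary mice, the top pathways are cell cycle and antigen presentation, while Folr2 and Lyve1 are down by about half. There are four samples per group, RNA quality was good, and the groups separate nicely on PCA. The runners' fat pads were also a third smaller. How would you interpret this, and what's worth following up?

My best bet is that training changed the mix of cells in your F4/80+ gate. Folr2 and Lyve1 mark resident, often perivascular macrophages that tend to be low in MHC II, so a shift towards MHC II-high, monocyte-derived cells would explain both their fall and the antigen presentation signal. The resident cells could simply be diluted rather than lost. The newcomers could be macrophages or monocyte-derived dendritic cells, which also express F4/80 and could supply the cell cycle signal too. Dendritic cells probably account for most immune cell division in cold-exposed brown fat, but that needs testing in trained visceral fat.

The next possibility is a real change within subsets, including local proliferation as the pad remodels. A small cycling population can dominate pathway results, so this needn't mean widespread division. Sort contamination also matters, since eosinophils express F4/80. Clean PCA separation doesn't distinguish these explanations, so check that it isn't tracking sort day or library batch.

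Start with the data you have. Timd4, Cd163 and Mrc1 falling while Ccr2 rises would support a population shift. Look at Siglecf and Ccr3 for eosinophils, and Cd209a, Flt3 and Zbtb46 for dendritic cells, bearing in mind that eosinophils yield little RNA. Confirm that Mki67 and Top2a rise in all four runners, and revisit the sort files. For now, attribute the results to F4/80+ myeloid cells.

The most useful next experiment is flow on six to eight mice per group, with counting beads and a two to three hour EdU pulse. Within CD45+ F4/80+ cells, exclude eosinophils and monocytes, gate CD64+ MerTK+ macrophages and split them by TIM4, FOLR2, MHC II and CCR2. Count CD11c+ MHC II+ dendritic cells among the remainder, adding CD11b and CD209a for the monocyte-derived subset. Report numbers per pad as well as per gram, because a pad that is a third smaller raises density by half without gaining a cell. Stable resident numbers with more CCR2+ cells would suggest recruitment, while increased EdU shows which subset is dividing locally. Claim macrophage proliferation only if labelling rises with dendritic cells excluded. If the proportions are unchanged, sequence sorted subsets or use single-cell RNA-seq.

Include a sedentary group food-restricted to similar fat mass, since fat loss alone can draw in macrophages. Collect 48 to 72 hours after the last run to separate training from the acute response, and save a piece of each pad for adipocyte sizing and LYVE1 staining.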